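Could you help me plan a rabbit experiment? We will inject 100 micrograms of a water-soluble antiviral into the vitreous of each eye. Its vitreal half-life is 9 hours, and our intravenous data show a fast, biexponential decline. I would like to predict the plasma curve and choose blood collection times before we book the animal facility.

Book enough time for both an early and a late peak. Drug can linger between vitreous and blood, so sending vitreal loss straight into plasma may put the peak many hours too soon and roughly double its height.

1. Start with 200 micrograms in the vitreous, A, and use dA/dt = −k1·A. Fix k1 at 0.077 per hour, and fix the two-compartment systemic parameters from your intravenous data.
2. Simulate direct input, k1·A, to the central compartment. Then add an initially empty transit compartment, dB/dt = k1·A − k2·B, and use k2·B as the input. Try k2 values of 0.026, 0.077 and 0.23 per hour.
3. Collect blood at 0.5, 1, 2, 4, 6, 9, 12, 16, 21, 27, 40 and 54 hours. This coverage matters most, because neither existing dataset determines k2.
4. Fit k2 to those samples. If it greatly exceeds k1, direct transfer suffices.

Support for transit comes from few compounds, and labs disagree, so check which model follows your rise, peak and tail.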